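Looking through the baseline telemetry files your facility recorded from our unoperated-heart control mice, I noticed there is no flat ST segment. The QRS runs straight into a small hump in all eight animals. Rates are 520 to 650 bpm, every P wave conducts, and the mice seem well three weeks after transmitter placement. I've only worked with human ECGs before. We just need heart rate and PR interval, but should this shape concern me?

No, that shape is normal for a mouse. The hump immediately after the QRS is usually called the J wave and represents early repolarization. Human ventricular action potentials have a long plateau, which produces the flat ST segment you're used to. Mouse ventricles repolarize so quickly that recovery begins while activation is still finishing, so the two signals merge. Any T wave that follows is often shallow or inverted. Your rates of 520 to 650 bpm are also normal for conscious mice, and three weeks is ample recovery from implantation.

Neither of your measurements depends on that part of the trace. Take heart rate from the RR interval, and measure PR from the start of the P wave to the start of the QRS. Expect an RR of about 92 to 115 ms at those rates and a PR of roughly 30 to 40 ms.

Do use your software's mouse settings, since human defaults can miss beats or misplace the markers. Check a few dozen beats per animal by eye to confirm that it finds P onset and doesn't count the J wave as a second beat. If the reported rate suddenly doubles, raise the detection threshold or set a blanking period of about 40 to 50 ms. If P onset is hard to see, averaging 10 to 20 clean beats aligned on the R wave usually brings it out.

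For comparisons, use the same times of day in every animal and keep light and dark periods separate, because mice run faster heart rates at night. Measure PR in several quiet stretches of 10 to 30 seconds, report the accompanying rate, and skip the hour or so after handling or cage changes. In longer recordings you may see slower rates and an occasional pause or dropped beat during sleep, which healthy mice also have. You can go ahead and use these files as your baseline.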